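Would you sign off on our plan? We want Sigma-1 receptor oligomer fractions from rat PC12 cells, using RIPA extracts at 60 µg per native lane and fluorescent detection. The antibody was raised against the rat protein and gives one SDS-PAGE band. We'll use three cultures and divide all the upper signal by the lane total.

Species reactivity would be most reviewers' question, but your antibody was made against rat. Mine concerns using a criterion established in one context as the sole judge in another, where unrelated things may meet it. In chromatin work, a histone-mark rule that usefully separates promoter proteins from enhancer proteins mislabels some that sit around repressed promoters.

Your criterion is antibody binding, and native separation presents it with different surfaces. Anything extra in the upper lane goes straight into your numerator, overstating assembly.

I can only suspect this for your cells and antibody. However, a clean denaturing blot can coexist with a strong native top band that remains after receptor knockout and diminishes at lower loads. Its origin is unknown, so provisionally call yours non-specific. Before the full run, blot parental and knockout cells at 25 and 60 µg. Also give live cells three hours with the antagonist BD-1047 at 2 µM, which should transfer lower protomer signal to the middle oligomer region. If the controls agree, use just those two regions in your fraction.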